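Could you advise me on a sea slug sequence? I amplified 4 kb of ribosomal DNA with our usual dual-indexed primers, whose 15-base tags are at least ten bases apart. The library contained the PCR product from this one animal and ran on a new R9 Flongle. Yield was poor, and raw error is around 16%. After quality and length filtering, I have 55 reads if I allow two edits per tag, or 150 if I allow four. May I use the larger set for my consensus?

Yes, use all 150 reads and build the consensus as usual.

Generous tag matching causes trouble when several specimens share a run. There, a noisy tag can be mistaken for another specimen's tag, and the misplaced reads can corrupt the consensus even when the indexes are well separated. Your library held one animal's product and ran on a new flow cell, so there is no other specimen to draw reads from. The additional reads come from the same PCR and simply have more errors in their tags. You could even ignore the tags and select reads by primers and length.

Trim the adapters, tags, and primers, and keep your existing quality and length filters. Run the ordinary check for off-target products by clustering or searching a reference library, since universal primers can amplify a slug's food at any tag setting. Then make a draft from the slug reads and polish it. Inspect the alignment around indels and homopolymers, where residual errors tend to lie. If most of the 150 reads are on target, you have a reasonable depth for this job.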